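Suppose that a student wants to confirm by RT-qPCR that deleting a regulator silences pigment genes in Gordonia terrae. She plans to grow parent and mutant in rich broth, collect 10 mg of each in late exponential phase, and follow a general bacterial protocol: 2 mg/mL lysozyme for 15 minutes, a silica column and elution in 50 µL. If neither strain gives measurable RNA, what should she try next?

Consider first how little such a failure would establish. She would have tested a single intensity of treatment, designed around other organisms. Whenever a test is tuned to strong responders, weaker ones can sink into the background, and a difference of degree passes for a difference of kind. Yeast checkpoint mutants, for example, can appear to lack a protein's phosphorylation on a routine blot, when enrichment and a more specific antibody show that they merely have less.

Her empty eluate resembles that missing band. It invites the conclusion that lysozyme cannot attack a cell coated in mycolic acids, which would cost her a dependable method. Here, though, it is the treatment that needs strengthening, rather than the detection.

Gordonia and Rhodococcus give intact RNA almost every time after a sufficiently heavy digestion. She should drain each pellet, resuspend it in 100 µL of 40 mg/mL lysozyme without detergent, and hold it at 37 °C for an hour. The kit's lysis buffer and silica column follow as before. Neither steel beads nor a switch to TRIzol is a good alternative, since both mostly fail. After DNase treatment, she should look for more than 100 ng/µL and two clean ribosomal bands.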